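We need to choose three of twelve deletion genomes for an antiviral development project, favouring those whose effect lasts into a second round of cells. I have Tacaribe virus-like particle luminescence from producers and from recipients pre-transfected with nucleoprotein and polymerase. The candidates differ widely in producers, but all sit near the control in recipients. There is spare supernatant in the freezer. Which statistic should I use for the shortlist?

Remeasure before ranking. Supplying recipients with nucleoprotein and polymerase can push even good inhibitors toward the control value, so you could be ranking noise.

Thaw the supernatants and test them on untransfected recipients, with supplemented ones alongside. Confirm that the untransfected no-candidate control responds to dilution and lies well above background from polymerase-free producers. Divide each candidate's signal by the control from the same recipient condition, then shortlist the three lowest reproducible ratios in untransfected cells. This masking rests on limited evidence, so use the supplemented set to check whether it explains your flat screen.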